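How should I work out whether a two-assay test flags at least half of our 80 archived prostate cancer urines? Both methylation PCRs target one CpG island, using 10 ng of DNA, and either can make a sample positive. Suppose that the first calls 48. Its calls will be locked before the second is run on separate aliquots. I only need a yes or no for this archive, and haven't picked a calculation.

Best answer: Primer competition is the obvious concern, but separate reactions rule it out.

It may look as though you need to model the overlap. Tests drawing on different scarce molecules can succeed in different samples, which probably explains why two regions of an island often detect different patients in urine. Forecasting their total normally means starting from independence and discounting modestly, for false positives as well as cases.

That may well happen in your archive, but it can only add to 48 locked positives, and you need just 40. Complete overlap and minimal overlap give the same answer.

So simply use the first assay's count as a lower bound. Divide 48 by 80, report that the combined test flags at least 60% of these cases, and answer yes. No overlap estimate is needed.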